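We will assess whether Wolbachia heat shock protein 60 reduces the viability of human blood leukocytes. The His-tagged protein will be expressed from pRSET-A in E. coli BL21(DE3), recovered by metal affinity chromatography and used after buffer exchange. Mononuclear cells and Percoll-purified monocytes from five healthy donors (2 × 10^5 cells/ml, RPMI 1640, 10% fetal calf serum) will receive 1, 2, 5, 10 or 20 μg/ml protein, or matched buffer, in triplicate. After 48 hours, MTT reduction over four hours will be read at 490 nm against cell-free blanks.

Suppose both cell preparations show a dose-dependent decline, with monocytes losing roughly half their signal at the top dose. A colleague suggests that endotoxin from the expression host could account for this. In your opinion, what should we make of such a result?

The material starts in an E. coli lysate, and lipopolysaccharide can follow the protein through the metal column. Buffer exchange removes most imidazole and free nickel but retains endotoxin aggregates. Endotoxin is therefore probably present, rises with protein dose and is absent from the matched buffer.

What matters is its effect in the well. Cultured human monocytes tend to undergo spontaneous apoptosis, and endotoxin generally protects them, activates them and maintains or increases MTT reduction. Resting lymphocytes respond little to it directly. Neither population is dividing appreciably, so growth arrest cannot explain a loss either. To account for this result, endotoxin would have to halve the signal in cells whose survival it usually supports, even at substantial concentrations. It is more likely to mask some toxicity.

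The surviving cells then convert MTT into insoluble formazan, which must be dissolved for reading. If medium is aspirated first, loose cells and their crystals can be discarded, making detachment look like death. That would require losing about half the formazan selectively from treated wells, whereas activation usually makes monocytes more adherent. Solubilising without aspiration avoids the issue. Reading at 490 nm sacrifices some sensitivity, but does so proportionally across doses. The final number reflects both cell number and reducing activity per cell, so half the signal need not mean exactly half the cells.

The result is best read as evidence that the protein preparation reduces leukocyte metabolic viability, with Hsp60 the likeliest cause and endotoxin an unlikely explanation on its own. The colleague's suggestion can be checked by measuring endotoxin in the stock and testing that amount of E. coli lipopolysaccharide alone, which should leave the signal unchanged or higher. Annexin V and propidium iodide staining of pooled adherent and floating cells would establish how much of the decline is cell death.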